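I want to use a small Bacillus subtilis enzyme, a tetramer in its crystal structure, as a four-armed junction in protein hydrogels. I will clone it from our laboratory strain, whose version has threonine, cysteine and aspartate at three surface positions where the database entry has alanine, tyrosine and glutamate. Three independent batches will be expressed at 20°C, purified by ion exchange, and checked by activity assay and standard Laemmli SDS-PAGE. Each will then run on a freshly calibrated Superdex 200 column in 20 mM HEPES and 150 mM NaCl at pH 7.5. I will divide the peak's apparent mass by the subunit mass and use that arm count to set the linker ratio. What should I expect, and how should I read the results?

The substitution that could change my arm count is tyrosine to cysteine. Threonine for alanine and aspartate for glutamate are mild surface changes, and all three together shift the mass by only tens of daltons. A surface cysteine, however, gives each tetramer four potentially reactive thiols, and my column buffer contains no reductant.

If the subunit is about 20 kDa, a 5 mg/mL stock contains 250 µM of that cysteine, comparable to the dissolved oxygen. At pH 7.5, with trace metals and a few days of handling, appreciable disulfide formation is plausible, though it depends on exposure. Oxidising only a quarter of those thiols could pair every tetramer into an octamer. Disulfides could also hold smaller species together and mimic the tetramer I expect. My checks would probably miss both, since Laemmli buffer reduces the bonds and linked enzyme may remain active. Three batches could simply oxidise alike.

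That possibility of mimicry makes me ask whether the column can separate four arms from the nearest alternatives. Disulfide-linked pairs could in principle build a tetramer, a hexamer or an octamer. Six subunits need read only a third low to look like four, and calibration error, compact shape and dissociation on dilution could plausibly add up to that. An exchanging mixture could also average near four. A nonreducing gel would reveal linked pairs without saying how many assemble together.

I may well see a tetramer-like peak, but its agreement with the crystal of a different sequence would leave the arm count open. I will run each batch through the Superdex with multi-angle light scattering, which gives mass independently of shape. I will do this with and without DTT, and at several loading concentrations, because scattering averages unresolved species. Only a whole-number subunit count that holds across the peak and across loadings, in my intended redox conditions, will set the linker ratio.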